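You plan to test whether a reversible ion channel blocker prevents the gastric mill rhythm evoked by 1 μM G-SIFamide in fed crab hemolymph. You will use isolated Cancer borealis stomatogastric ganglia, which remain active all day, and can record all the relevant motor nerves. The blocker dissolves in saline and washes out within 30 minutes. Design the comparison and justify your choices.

A good answer notices that the obvious sequence of control, blocker and washout requires evoking one response three times. Repeated stimuli often lose their effect, probably through adaptation, even when some signs of their action continue. Successive mood-inducing clips, for instance, keep changing how people say they feel while, for unknown reasons, influencing their choices less and less.

Here the blocker would accompany the second peptide application, so an inert compound could appear to abolish the rhythm. Failure to recover might then be misread as a lasting drug effect. Pyloric acceleration, like the mood reports, would wrongly suggest that the stimulus retained its full power.

One exposure to G-SIFamide in hemolymph itself suppresses gastric mill activation for hours while sparing the pyloric response, and substituting 10 μM in saline does the same. Therefore randomize ganglia to blocker or vehicle. Incubate each in hemolymph with its assigned treatment for 15 minutes, then include the peptide for a single 15-minute test. Identify the rhythm by inferior cardiac bursts lasting at least one second, with pyloric interruptions, rather than by lateral and dorsal gastric alternation. Compare rhythmic fractions and long burst counts between groups, with each ganglion as one replicate.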